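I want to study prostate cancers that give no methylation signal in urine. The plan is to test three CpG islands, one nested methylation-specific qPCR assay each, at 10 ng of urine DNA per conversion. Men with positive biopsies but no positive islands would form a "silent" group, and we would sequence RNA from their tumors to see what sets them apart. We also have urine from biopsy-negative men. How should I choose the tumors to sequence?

Define the silent group with two assays per island before paying for sequencing. In low-input urine DNA, assays on different regions and strands of one island often detect different prostate cancer patients. With one assay each, membership in your group would partly reflect where you happened to put the primers.

Add an assay on the opposite strand and another region of each island, with outer primers under 200 bp apart. Test everyone, call an island positive when either assay amplifies, and count it once. Expect each island to detect a few to about 25 percentage points more of the cancers than its better assay alone, so plan for fewer silent men.

Combining also usually adds false positives, though the specificity lost is usually less than the sensitivity gained. Your biopsy-negative samples will show that cost, which matters because a false signal moves a man into your comparison group.

Select the silent tumors from men negative in all six assays, and compare them with tumors of similar grade from men with positive islands.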